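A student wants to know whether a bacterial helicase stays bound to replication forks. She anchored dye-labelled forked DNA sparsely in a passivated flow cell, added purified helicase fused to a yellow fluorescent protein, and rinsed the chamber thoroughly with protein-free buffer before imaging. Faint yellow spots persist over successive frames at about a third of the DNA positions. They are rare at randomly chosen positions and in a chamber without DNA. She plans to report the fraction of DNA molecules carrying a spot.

A DNA position appears occupied if it holds either bound protein or a background spot. If these occur independently with probabilities p and b, the observed fraction is f = p + b − pb, which rearranges to p = (f − b)/(1 − b). Everything depends on what contributes to b.

Inside live bacteria, freely diffusing fluorescent protein can yield apparently fixed, fork-like spots in something like 30% of cells, while untagged cells look blank. There, b must come from the fluorophore expressed alone under the same promoter, with non-replicating cells testing replication dependence and subunits of known copy number setting sensitivity. That effect is not seen equally in every lab and needs checking locally.

This chamber, however, was rinsed before imaging, so there is no pool of free fluorophore. The remaining background comes from surface sticking and chance overlap, which her controls already measure.

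She can take b from the random positions and proceed. Since it is tiny, p is close to f, and about a third of the DNA molecules retain visible helicase.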